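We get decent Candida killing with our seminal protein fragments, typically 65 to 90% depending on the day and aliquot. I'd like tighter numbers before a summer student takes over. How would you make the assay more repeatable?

I'd standardise the peptide and inoculum first. Make one quantified batch of each fragment and freeze single-use aliquots in low-binding tubes. Grow Candida from a fresh colony for a fixed time, wash twice and count to 10^5 cells/mL. Use one buffer batch, since small pH and salt changes matter, and fix the incubation time and temperature.

If your fragments come from β-microseminoprotein, even frozen aliquots can lose activity, probably by binding trace calcium. Test them with and without equimolar EDTA, alongside an EDTA-only control, and adopt it if the spread narrows.

Run triplicates with staggered starts, vortex before diluting, and count plates with 30 to 300 colonies against same-day untreated controls. Include a reference peptide dilution series, because its EC50 reveals drift better than killing at one dose.

Before handover, test three aliquots side by side on three days to see which source of variation remains. Use those results to set provisional acceptance limits, and have the student meet them before starting new samples.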